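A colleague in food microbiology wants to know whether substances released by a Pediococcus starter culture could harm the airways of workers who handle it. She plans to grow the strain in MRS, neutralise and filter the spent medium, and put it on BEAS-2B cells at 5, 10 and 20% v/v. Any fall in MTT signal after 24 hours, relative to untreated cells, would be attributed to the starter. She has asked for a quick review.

Most reviewers would simply add an MRS control at each dose and divide by it. That would leave her measuring badly injured cells. Fresh MRS costs BEAS-2B half its MTT signal at around 3% in 24 hours, which is below her lowest dose.

She should establish how much broth her cells can take. This means a twofold series of uninoculated, pH-matched MRS from 40% to less than 0.1%, in her own medium for 24 hours, alongside untreated wells and cell-free blanks. The highest level that preserves roughly 90% of the signal becomes her maximum.

A reasonable next attempt is spent medium and broth side by side, halving from 4% to 0.0625%, although a weak effect could escape detection there. She should normalise to broth only up to her maximum. To test large molecules at higher exposure, she can dilute a 10 kDa retentate in RPMI-1640, which loses small metabolites and still needs checking for residual toxicity.

The three proposed doses should be replaced with a range set by the broth titration.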